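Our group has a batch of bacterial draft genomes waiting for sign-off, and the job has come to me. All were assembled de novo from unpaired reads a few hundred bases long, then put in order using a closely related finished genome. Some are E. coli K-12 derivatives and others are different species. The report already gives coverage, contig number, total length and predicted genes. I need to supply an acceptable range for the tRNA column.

My first thought was to copy the count from each finished relative, but these reads cannot deliver it. Assembly stops at repeats longer than a read, and tRNA genes are concentrated in tandem arrays and rRNA operons. Allowing one copy per repeated gene would also be too optimistic, since the entire locus commonly drops out. Ordering can remove still more by rejecting contigs too short to place.

Here is what I will do.

1. For K-12, I will begin at about 46 of the 86 genes and provisionally allow 39–53.
2. For each other species, I will find the reference tRNAs inside rRNA operons or repetitive tandem arrays about a read long or longer. The expected count is the reference total minus every one of those genes. This subtraction matters most, though it is approximate because a few will come through.
3. I will compare those loci with the contig breaks in our drafts and correct the list.
4. I will state that only ordered sequence is scanned, and run the same predictor on each reference to expose differences that are purely annotation.
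5. For each organism, I will put several trusted assemblies through identical processing and centre the final range on their median. I need this check because the K-12 range is unvalidated and specific to one pipeline.
6. Before requesting new sequencing for an outlier, I will align it to its reference. Gaps at the usual repeats are expected, but a solitary tRNA absent from unique sequence needs explaining.

I should also warn whoever reads the report that this column does not measure depth, and that repeating the run will not raise it. Contig number is a better guide to thin coverage. Full length and a normal coding gene count can coexist with half the tRNAs missing. Paired reads or another assembler would require recalibration, and reads spanning the repeats should give nearly the full set.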